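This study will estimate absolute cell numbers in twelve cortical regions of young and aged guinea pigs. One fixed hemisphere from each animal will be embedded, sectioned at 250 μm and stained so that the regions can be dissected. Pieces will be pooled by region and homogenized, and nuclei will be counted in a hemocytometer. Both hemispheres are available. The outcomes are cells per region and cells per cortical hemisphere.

Simply summing regions, as is customary, overlooks processing losses, which can reach 25-30% in mouse cortex without washes or visibly missing tissue. We will therefore count each opposite cortex unsectioned, matching outer boundaries and white matter treatment. Before averaging, each animal's regional counts will be multiplied by its own F = intact total / regional sum, assuming hemispheric symmetry and uniform proportional loss. We will report raw counts and factors, and compare F across animals and ages. The tentative mouse factor of 1.4 will not be borrowed, because brain size and section thickness differ.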